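Fluorescent lactate sensors are meant to report metabolism in living tissue, such as a fly's brain. Brief cold fixation ends the metabolism, but resting differences between genotypes stay readable, possibly because the sensor is held in shape.

Viability dyes are meant to tell live tuberculosis bacteria from dead ones. For unknown reasons, calcein violet and Sytox green still do so after the stained cells are fixed in formaldehyde. Both measurements outlive a step that seems fatal to them.

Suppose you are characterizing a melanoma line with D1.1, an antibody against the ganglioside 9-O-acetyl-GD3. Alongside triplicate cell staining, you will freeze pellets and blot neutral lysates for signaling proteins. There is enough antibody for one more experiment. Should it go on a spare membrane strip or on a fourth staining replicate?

The strip looks pointless only if electrophoresis, like fixation above, is presumed to leave nothing detectable. Protein-linked sugars could persist as the dyes do, and further staining would not reveal that you were counting them as lipid.

In pre-B leukemia, protein-bound 9-O-acetyl sialic acid survives blotting, and D1.1 detects many proteins, probably through similar glycans. In your line this is a suspicion, so choose the strip.

1. Lyse in 1% Triton X-100 at pH 7.4, including pre-B leukemia cells as a positive control.
2. Look for multiple bands, including those near 100 kDa, attributed to sialylated nucleolin, and 75 kDa.
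3. Before claiming ganglioside, run a thin-layer immuno-overlay of extracted lipids, avoiding alkali.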